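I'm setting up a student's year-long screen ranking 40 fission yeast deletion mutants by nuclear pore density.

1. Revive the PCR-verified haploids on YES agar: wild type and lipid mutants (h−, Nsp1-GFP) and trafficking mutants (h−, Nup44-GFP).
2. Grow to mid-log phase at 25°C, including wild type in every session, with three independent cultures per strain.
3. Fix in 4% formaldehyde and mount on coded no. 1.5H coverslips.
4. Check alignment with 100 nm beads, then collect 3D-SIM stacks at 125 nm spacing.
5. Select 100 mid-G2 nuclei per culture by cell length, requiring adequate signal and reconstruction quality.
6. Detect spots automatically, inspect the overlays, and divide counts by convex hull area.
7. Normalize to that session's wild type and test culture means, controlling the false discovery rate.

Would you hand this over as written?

Counting pores by 3D-SIM works best on round nuclei with bright, separate, similarly labelled spots, so I want to check that these strains supply them. Lateral resolution of roughly 120 nm will merge some neighbouring pores even in wild type, but a consistent undercount is tolerable for ranking. Formaldehyde can dim GFP, although shared fixation and a wild type in every session should absorb most of that. Cell length is an imperfect clock in mutants, but pore density changes fairly little through interphase, so modest staging errors worry me less.

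The labels are harder to dismiss. As I read the strain list, wild type carries Nsp1-GFP, while every trafficking mutant carries Nup44-GFP. Both proteins occupy the central channel, but Nsp1 also belongs to a cytoplasmic-side complex, so their brightness per pore need not match. Dimmer pores would be missed more often and would change which nuclei pass quality control. Either tag could also mildly affect assembly. Dividing by an Nsp1-GFP control could therefore shift the whole trafficking group, with no way to separate tag from deletion afterwards.

Then I consider shape. A convex hull approximates a smooth, rounded envelope well, but disturbed lipid metabolism can produce lobes and folds. The hull bridges those concavities and can underestimate membrane area, inflating density in precisely the mutants of interest. Spot overlays could look perfect while that denominator is wrong. I cannot tell whether these particular deletions deform the nucleus, but the images will show it.

I would hand it over after two changes. First, include an h− Nup44-GFP wild type in every session containing trafficking mutants, and normalize each mutant to its matching tag. Second, check hulls against the envelope outline in each strain's first stacks, and report poorly fitting strains separately from the main ranking. I am confident the unmatched control puts the ranking at risk, although the bias could be small, and moderately concerned about nuclear shape.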